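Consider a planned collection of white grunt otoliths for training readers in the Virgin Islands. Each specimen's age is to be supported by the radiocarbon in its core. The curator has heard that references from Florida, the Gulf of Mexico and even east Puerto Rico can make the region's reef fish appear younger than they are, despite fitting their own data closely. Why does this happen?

On a falling curve, a reference that runs high reaches a core's value too late, shortening the age. All three references mostly exceed north Caribbean red hind values. Regional seawater differences are the likely reason for Florida and the Gulf, while the east Puerto Rico record may reflect either one colony's selectively sampled years or water that really was richer in radiocarbon.

Measure the gap with 8 to 10 local age-0 otoliths and adult edges, dated to mid-formation across the specimens' birth years. Mean gap divided by absolute slope gives years. The curator should accept only a reference that stays within about one year, without a trend.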